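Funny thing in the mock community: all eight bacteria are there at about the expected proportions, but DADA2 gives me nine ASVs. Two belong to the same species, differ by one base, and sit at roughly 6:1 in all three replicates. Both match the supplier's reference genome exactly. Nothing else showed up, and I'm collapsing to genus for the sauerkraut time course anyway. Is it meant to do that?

Yes, that's DADA2 working properly. Many bacteria carry several copies of the 16S gene that differ slightly, and DADA2 can resolve a single base difference. A steady 6:1 ratio is just what you'd expect from seven copies with one carrying a variant, and the exact matches to the reference genome confirm that both are real.

The two ASVs will merge when you collapse to genus. With all eight species in the expected proportions and nothing extra, your mock has passed, so go ahead with the sauerkraut.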